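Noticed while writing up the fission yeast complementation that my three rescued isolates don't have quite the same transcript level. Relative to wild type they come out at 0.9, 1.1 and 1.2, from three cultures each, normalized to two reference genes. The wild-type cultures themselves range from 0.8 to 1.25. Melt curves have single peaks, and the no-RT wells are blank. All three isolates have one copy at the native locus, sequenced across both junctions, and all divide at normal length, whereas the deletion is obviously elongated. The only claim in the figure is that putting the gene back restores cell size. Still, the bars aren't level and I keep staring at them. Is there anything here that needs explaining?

No, nothing here needs explaining. Your isolates span 0.9 to 1.2, inside the 0.8 to 1.25 you see among wild-type cultures. The gap between the lowest and highest is about 0.4 of a PCR cycle, which is ordinary variation for RT-qPCR. Your controls are clean, the integrations are verified, and all three isolates divide at normal length, so the claim stands without further experiments.

For the figure, I'd do the following:

- Plot the individual cultures as points with their mean, including wild type, so readers can see the overlap. A log2 axis suits ratios.
- Keep the isolates separate, since three rescues are more persuasive than one average.
- Give length at division the main panel, with transcript levels as support.

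The text could read, "Reintroducing the gene at its native locus restored normal length at division in all three isolates, with mean transcript levels (0.9 to 1.2 times wild type) within the range of wild-type cultures."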